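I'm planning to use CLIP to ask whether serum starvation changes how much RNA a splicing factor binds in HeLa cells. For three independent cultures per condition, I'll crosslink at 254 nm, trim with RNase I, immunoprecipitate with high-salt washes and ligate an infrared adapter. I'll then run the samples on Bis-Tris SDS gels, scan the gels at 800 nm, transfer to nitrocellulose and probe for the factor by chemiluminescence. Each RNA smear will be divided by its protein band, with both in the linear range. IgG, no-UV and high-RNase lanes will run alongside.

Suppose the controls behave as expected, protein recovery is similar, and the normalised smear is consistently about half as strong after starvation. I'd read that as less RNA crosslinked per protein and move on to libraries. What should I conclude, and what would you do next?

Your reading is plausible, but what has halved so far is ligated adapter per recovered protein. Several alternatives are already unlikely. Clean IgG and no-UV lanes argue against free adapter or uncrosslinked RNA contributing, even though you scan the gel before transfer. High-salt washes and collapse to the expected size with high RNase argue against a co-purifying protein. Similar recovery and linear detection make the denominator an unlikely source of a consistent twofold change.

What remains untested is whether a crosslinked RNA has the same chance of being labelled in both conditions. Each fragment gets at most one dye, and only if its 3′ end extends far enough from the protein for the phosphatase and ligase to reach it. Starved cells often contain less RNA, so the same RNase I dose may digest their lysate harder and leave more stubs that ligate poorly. What would the gel look like if that were responsible for a twofold loss? With one dye per fragment, modest shortening mainly moves signal down the lane. Digestion harsh enough to make half the fragments unligatable should also shorten the survivors, pulling the smear towards the high-RNase position. You describe a weaker smear without such a shift, and you can confirm that from the lane profiles in your existing scans.

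The place where you measure also helps. The RNA is scanned in the gel before transfer, so whatever the nitrocellulose retains or lets through cannot alter that signal. The blot supplies only the protein measurement, which is similar between conditions.

I would conclude that starvation roughly halves the RNA crosslinked per recovered protein, and go on to libraries as planned. Crosslinking is a proxy for binding, so lower affinity, altered contacts and a smaller supply of pre-mRNA all remain possible causes. The libraries will show which sites change, while the gels remain your evidence for the overall decrease.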